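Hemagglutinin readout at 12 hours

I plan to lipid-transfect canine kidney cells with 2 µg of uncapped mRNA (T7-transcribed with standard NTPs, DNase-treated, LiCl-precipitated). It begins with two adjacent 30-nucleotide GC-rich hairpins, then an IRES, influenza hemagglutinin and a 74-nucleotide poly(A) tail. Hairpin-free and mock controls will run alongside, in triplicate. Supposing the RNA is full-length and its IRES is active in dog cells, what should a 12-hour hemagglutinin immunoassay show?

Your T7 reaction leaves a 5' triphosphate and some double-stranded by-product, and neither DNase nor LiCl reliably removes them. The lipid delivers both to the cytoplasm, where RIG-I and PKR can respond and dampen translation, particularly if a hairpin pairs the very first nucleotide. To erase the signal, though, shutdown would have to be early and nearly complete. Translation begins within an hour or two, while interferon effects take hours to build, so a reduced yield is more likely than a blank. Residual lithium should be negligible after an ethanol wash.

The hairpins could obstruct scanning ribosomes, but the IRES recruits them downstream. Their likelier effect is to shield the uncapped end from decay, complementing the poly(A) tail.

Harvesting also matters, because full-length hemagglutinin stays in membranes. Medium will contain little, so use fixed cells or a detergent lysate.

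At 12 hours, I would expect cell-associated hemagglutinin clearly above mock, with the hairpin construct probably exceeding the hairpin-free control, which may be weak. The size of that advantage needs measuring, but the missing cap and the triphosphate should not prevent detection.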